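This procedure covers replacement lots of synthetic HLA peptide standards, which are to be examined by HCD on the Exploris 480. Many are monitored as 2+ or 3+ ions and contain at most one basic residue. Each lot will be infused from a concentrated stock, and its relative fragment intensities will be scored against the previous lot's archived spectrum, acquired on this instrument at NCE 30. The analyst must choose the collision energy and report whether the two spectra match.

Precursors with more charges than Arg, Lys and His residues have lower optimal energies as a group on this instrument. When sensitivity is the goal, we sweep NCE from 4 to 42 and use each measured optimum. This procedure instead compares plentiful material with a reference recorded at 30, and that reference determines the setting.

1. Select the charge state used for the archived spectrum, because different charge states of one peptide give different fragment patterns.
2. Set NCE to 30. Changing the energy changes relative fragment intensities and could make a good lot appear different.
3. Copy the reference's isolation width, resolution and scan range, so that the same ions are recorded in the same way.
4. Infuse a blank and then the new lot, so that carryover is not mistaken for product.
5. Average several scans to reduce noise, confirm the precursor mass, and calculate the match score.
6. Apply the usual acceptance limit and file the result with the spectrum acquired at 30.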